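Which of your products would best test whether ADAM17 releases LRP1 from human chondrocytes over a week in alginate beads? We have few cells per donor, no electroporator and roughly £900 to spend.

I don't sell products, but I would buy an ADAM17-blocking antibody, D1(A12), with matched human IgG and a soluble LRP1 ELISA. The antibody needs no transfection and is much more selective than TAPI compounds. Allow roughly £350 for antibody and control, £450 for one ELISA plate and the remainder for marimastat, though get quotes because this is tight. Confirm that the ELISA recognises the extracellular alpha chain and that the antibody is azide-free.

Compare untreated, control IgG, D1(A12) at about 200 nM, DMSO and 10 µM marimastat. Two or three beads in 200 µL per well, at roughly 20,000 to 40,000 cells each, will conserve cells and reagent. Collect and replace the medium on days two and four, finishing on day seven. Duplicates from three donors need about 110 µg of antibody, so check the pack size. Pool each well's collections to fit one plate.

First use a couple of ELISA strips to check detectability and whether LRP1 escapes the beads, since it is very large and may be trapped. Dissolve beads in 55 mM sodium citrate, pellet the cells gently, and assay that supernatant alongside the medium, checking spike recovery. Keep the pellet for DNA normalisation. Use serum-free medium with ITS, as serum contains soluble LRP1. If release is low, add 10 ng/mL IL-1 beta across the groups.

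A fall with D1(A12), with viability intact, supports ADAM17 involvement even if marimastat does little. If only marimastat works, either the antibody penetrates poorly or another metalloproteinase contributes. MMP-14 is the main candidate, as it can also shed LRP1 in human cartilage. A short monolayer test will help separate these explanations.

If the antibody is too expensive or fails to penetrate, compare GW280264X, which inhibits ADAM10 and ADAM17, with the ADAM10-preferring GI254023X, each at 1 to 3 µM. They diffuse readily, although their activity against MMPs makes the attribution less certain.

If nothing reduces release, ADAM17 remains possible. Broad-spectrum inhibitors can miss much of its contribution over days of unstimulated culture, though whether this applies to LRP1 is uncertain. To decide, borrow or budget later for two lentiviral ADAM17 shRNAs and a non-targeting control, which need no electroporator. Transduce before encapsulation, confirm depletion at both ends of the week and compare LRP1 release.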